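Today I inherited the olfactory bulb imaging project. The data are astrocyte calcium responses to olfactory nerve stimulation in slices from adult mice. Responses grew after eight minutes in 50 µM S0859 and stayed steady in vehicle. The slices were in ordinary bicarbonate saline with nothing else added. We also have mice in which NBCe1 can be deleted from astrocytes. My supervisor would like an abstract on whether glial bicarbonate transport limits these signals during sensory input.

A quick abstract would credit an astrocyte transporter with something disinhibited neurons might be doing. At 50 µM, S0859 can shut down postsynaptic GABA-A responses in minutes without stopping glutamatergic transmission. My astrocytes may simply be following a more active circuit, and the steady vehicle traces cannot tell me otherwise.

What little is known about the block comes from cultures, so I need an eight-minute test in adult slices. I will patch mitral cells whole-cell in tetrodotoxin, controlling chloride and buffering pH strongly. Local 30 µM isoguvacine at several voltages, before, during and after the drug, will give me g from I = g(V − E_GABA). If 1 − g_drug/g_baseline exceeds vehicle rundown, I will match that block with gabazine and image again. Similarly enlarged signals would make disinhibition a sufficient explanation.

The deletion mice are my independent test. I will measure pH recovery, confirm that GABA-A conductance is intact, and ask whether deletion also enlarges the signals. Only then can I implicate NBCe1. Today's draft can say that S0859 enhanced the responses, with receptor block and transport inhibition still to be told apart.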